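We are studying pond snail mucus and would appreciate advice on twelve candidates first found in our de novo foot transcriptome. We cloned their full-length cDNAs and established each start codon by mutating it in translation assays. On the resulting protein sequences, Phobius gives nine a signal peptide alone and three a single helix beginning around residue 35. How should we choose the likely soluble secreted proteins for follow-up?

Take the nine forward, and treat the other three as likely membrane proteins. A helix around residue 35 can be a misread signal peptide when TransDecoder has placed the start upstream of the real one. That is when you would shorten the sequence to the last methionine before the helix and resubmit it to Phobius. Your assays have already established where translation begins, which rules out that explanation. The residues ahead of those helices belong to the proteins, so leave them intact and use the predictions as they stand.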